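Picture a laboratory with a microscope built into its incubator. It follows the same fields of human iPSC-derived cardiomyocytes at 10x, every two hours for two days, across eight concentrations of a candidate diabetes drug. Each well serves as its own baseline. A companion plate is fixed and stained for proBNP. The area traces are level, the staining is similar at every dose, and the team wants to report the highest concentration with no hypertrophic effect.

Measure NPPA and NPPB mRNA across the nontoxic doses before you name that concentration. Frequent pictures give you a more precise area, but these cells can respond vigorously without spreading, even to endothelin-1. Nor does the companion plate settle it, because proBNP staining can stay quiet while transcripts double or quadruple.

So take sister cultures, a month old or older, and treat them without serum for 24 hours. Run vehicle, endothelin-1 and a gentler stimulus, 10 nM bryostatin-1. From each target's qPCR Cq, subtract the mean of two references. Subtract the corresponding vehicle value, and you have ΔΔCq, from which fold change is 2^−ΔΔCq. Do this in four or five separate differentiations.

When may you say a dose did nothing? Both controls must have responded, and the tops of both genes' confidence intervals must fall beneath a threshold drawn from your vehicle noise. If an interval straddles it, repeat.

Remember that transcripts show signaling and cannot prove growth. We also know little about how other lines or longer exposures behave, so try your controls on your own instrument.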